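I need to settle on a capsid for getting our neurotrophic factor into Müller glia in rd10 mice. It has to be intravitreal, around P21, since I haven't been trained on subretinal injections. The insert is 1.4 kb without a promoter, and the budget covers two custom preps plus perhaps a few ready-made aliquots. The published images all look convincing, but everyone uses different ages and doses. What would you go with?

I'd go with ShH10, or its Y445F variant if your core offers it. It was selected for Müller glia transduction from the vitreous and has been used to deliver GDNF in a rat retinal degeneration model. It also hits some ganglion cells, so specificity depends partly on your promoter.

1. Pilot ready-made ShH10-GFP in four to six rd10 eyes at P21, using 1 µl containing about 2e9 to 1e10 vg. Include 7m8 at a matched dose if you can afford it.

2. Collect at P35, assessing coverage on flat mounts and identity on sections stained for SOX9 or glutamine synthetase.

3. Order the factor as your first custom prep, single-stranded, since your cassette would be tight for self-complementary AAV. I'd use the short GFAP promoter gfaABC1D, which suits reactive Müller glia, though astrocytes may express too. With WPRE and polyA, you'll be around 3.2 kb. CAG is better if total secretion matters more than the source.

4. Spend the second prep on a matched control, because injection alone can temporarily protect photoreceptors. Confirm factor production by retinal ELISA before the main cohort. Check its source too, using transgene RNAscope with SOX9 in a few rd10 eyes, since a new promoter, and possibly the cargo itself, can shift expression from the GFP pilot's pattern.

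Timing is your bigger risk. Rod death in rd10 peaks around P21 to P25, and expression takes two to three weeks to build, so you'd mostly be testing cone preservation. For rod rescue, inject around P10 to P14 if you can. If P21 is fixed, dark rearing slows degeneration and buys time, provided all groups are housed identically.

If ShH10 coverage disappoints, fall back on 7m8 with the glial promoter. It penetrates the retina well but transduces broadly, so the promoter has to supply all the specificity.

When injecting, angle away from the lens and leave the needle in for 30 seconds to limit reflux. Decide beforehand to exclude lens-damaged eyes, since lens injury triggers its own neurotrophic response.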